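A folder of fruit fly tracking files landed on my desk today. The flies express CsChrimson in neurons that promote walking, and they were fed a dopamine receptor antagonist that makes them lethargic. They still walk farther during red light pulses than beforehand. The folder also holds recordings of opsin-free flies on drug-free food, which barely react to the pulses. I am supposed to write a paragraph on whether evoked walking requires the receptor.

Data like these arise when someone checks the light once, then drugs only the opsin line. But flies can see red light somewhat, and a drug might change their reaction, mimicking preserved stimulation. The evidence for that is slim and comes from mice, so I must check directly.

I will request both genotypes on drug and vehicle, with matched retinal and lighting, and compute light-on minus baseline walking speed. Persistence requires a reliably bigger increase in drugged CsChrimson flies than in drugged opsin-free flies. Meanwhile, my paragraph will say that walking rose, possibly because of the light alone.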